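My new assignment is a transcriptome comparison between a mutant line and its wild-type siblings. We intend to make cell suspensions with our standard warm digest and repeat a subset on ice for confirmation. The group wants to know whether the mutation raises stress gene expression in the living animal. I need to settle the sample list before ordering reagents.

Ordinarily I would trust whatever the cold samples confirm, but a response common to both digests would pass that test. In zebrafish larvae, warm dissociation induces stress genes, and heat shock transcription also occurs on ice, likely triggered by the preparation. Our mutant could simply react more strongly to handling.

So I need immediately homogenized tissue from each genotype. To see what gets transcribed during digestion, I can add replicated bulk digests with and without 4-thiouridine, using 10 mM in the dark for at least 30 minutes but avoiding a long soak. Intact tissue gets labeled for the same time.

Iodoacetamide treatment makes the label read as T-to-C changes. I will keep bases of quality 20 or higher, mask sites with under ten reads or over 25% mismatches, and calculate each gene's converted fraction of Ts. More labeling in the digest than in intact tissue makes a gene suspect, while a negative counts only if other genes are labeled.

These controls go on the list, and any stress difference stays unresolved until I have seen it in undigested tissue.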